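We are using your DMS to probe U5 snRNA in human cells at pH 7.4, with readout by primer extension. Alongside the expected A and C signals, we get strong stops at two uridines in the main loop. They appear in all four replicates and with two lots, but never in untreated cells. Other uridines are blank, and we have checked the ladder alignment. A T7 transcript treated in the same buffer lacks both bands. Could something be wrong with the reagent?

A reagent fault is very unlikely. Two lots agree, your A and C signals are normal, and the transcript lacks the bands. My best bet is pseudouridine, which reads as U in a ladder, is absent from T7 transcripts and may react more readily with DMS. Check your positions against this loop's known pseudouridines, 43 and 46. The link doesn't hold everywhere, so test it by CMCT mapping.

Treat about 30 µg of total RNA, unexposed to DMS, with 0.17 M CMCT in urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. Precipitate, then incubate in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4, for four hours at 37 °C. This strips adducts from G and U but leaves them on pseudouridine. Map the stops beside a control lacking CMCT. Widespread G and U stops suggest incomplete reversal.

The alternative is ordinary uridine in an environment that favours N3 deprotonation, and hence methylation. That could come from the snRNP, where the loop contacts Prp8 and, during splicing, the exons. To separate these, extract RNA from untreated cells, remove protein, refold it and probe it beside the transcript and an in-cell sample. If the bands disappear, they depend on the cellular complex. If they persist only in the cell-derived RNA, natural modifications are the likelier cause.

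Keep dNTPs around 0.5 mM to minimise pausing at the loop's 2′-O-methyls. A DMS dose series should strengthen the bands, and mutational profiling could independently detect base adducts, though a negative wouldn't exclude pseudouridine. Meanwhile, keep using your A and C data, and report these two positions separately as possible pseudouridines, with local environment as the alternative, leaving them out of folding constraints.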